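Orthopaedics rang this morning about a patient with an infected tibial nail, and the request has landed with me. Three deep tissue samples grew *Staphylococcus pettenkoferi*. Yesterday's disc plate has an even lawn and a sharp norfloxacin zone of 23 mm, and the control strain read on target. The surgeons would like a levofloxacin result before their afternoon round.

Most people would check 23 mm against the 17 mm staphylococcal cutoff and report "susceptible, increased exposure". But I would expect about 36 mm from this species. Mine is 13 mm short, in the range where levofloxacin-resistant isolates can turn up. The control only shows that the test ran properly.

So I will tell the surgeons that levofloxacin is pending and set up broth microdilution for a minimum inhibitory concentration (MIC). I would do that for any passing zone below roughly 30 mm, and with infected bone I would consider it even for a large one.

By EUCAST version 15, anything over 1 mg/L is resistant. I would confirm that with a gradient strip and then overrule the disc. A value over 0.001 and up to 1 mg/L earns the increased-exposure category.

I must not call it resistant yet, since the evidence is sparse and 30 mm is only a working figure. Later I can test that figure by plotting zones against MICs for our archived *S. pettenkoferi*, one per patient.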